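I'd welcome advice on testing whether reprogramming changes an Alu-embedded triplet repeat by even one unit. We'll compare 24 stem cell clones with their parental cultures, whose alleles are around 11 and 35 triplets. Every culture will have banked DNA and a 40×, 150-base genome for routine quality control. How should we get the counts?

Your longer allele leaves little spare sequence in a genome read. With so tight a fit, few random fragments cover a target completely, and identical samples can yield different answers by chance. That, compounded by repetitive flanks, is probably why standard callers can fail to match long-read amplicons in most carriers of alleles like yours. A clone whose 35 went unseen would appear to have contracted, while a real one-unit step could be missed.

Sequence long-range amplicons from every clone and every parent, at roughly 3,000 nanopore reads through the repeat each. Let the genomes confirm that both SNP haplotypes remain. Keep the repeat boundaries and basecalling model identical, as changing either could imitate a mutation. Nanopore counts can be off even at that depth, so run fragment analysis on a subset, including apparently changed clones, before claiming single-unit accuracy.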